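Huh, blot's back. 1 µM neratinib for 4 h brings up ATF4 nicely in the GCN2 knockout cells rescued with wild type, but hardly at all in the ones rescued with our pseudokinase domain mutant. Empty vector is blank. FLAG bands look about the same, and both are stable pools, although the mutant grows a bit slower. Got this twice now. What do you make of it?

My best bet is that the mutation makes GCN2 harder to activate. Neratinib is thought to bind one kinase domain in the dimer and switch on its drug-free partner, and the pseudokinase domain helps GCN2 reach that active state. With a blank empty vector, matched FLAG and a repeat, I'd believe the difference, but you can't yet say it's specific to neratinib.

The main alternative is a shifted dose response. Activation by ATP-site inhibitors is typically bell-shaped, so 1 µM could be too little for the mutant or already enough to inhibit it. Even a mutation outside the drug pocket may change binding by altering the kinase's conformation. Less likely, the pool has adapted to chronic stress signaling, with extra GADD34 damping the response. The slower growth would fit that, although pools often differ anyway.

I'd run both pools at matched confluence in fresh medium, with DMSO and half-log steps from 30 nM to 10 µM neratinib for 4 h. Include 100 nM halofuginone to activate GCN2 through amino acid stress, and 300 nM thapsigargin to induce ATF4 through PERK. Blot for phospho-T899 GCN2, FLAG and ATF4, since phospho-eIF2α often gives a small window. A 6% or Tris-acetate gel and wet transfer help with GCN2.

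If only thapsigargin works, the mutant is broadly defective, and I'd check folding or kinase activity before assigning a regulatory role. If halofuginone works but no neratinib dose does, you have a separation-of-function mutant, and the next step is to compare its drug binding with wild type, to tell poor binding from failed activation. A displaced peak means altered sensitivity, while high basal phospho-T899 that falls with drug suggests the mutant is already active. If thapsigargin fails too, or phospho-T899 rises without ATF4, suspect the pool and switch to fresh or inducible lines.

Before building a figure on it, confirm with an independent transduction and ideally a second substitution on the same surface.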